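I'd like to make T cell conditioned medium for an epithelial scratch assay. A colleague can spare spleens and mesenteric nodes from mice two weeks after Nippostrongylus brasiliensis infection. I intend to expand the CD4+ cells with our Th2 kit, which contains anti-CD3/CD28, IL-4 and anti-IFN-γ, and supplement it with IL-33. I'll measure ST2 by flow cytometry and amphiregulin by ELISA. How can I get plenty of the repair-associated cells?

Your donors have already had a helminth infection, so their Th2 cells arrive primed. Such cells can become ST2+, amphiregulin-secreting and tissue-resident-like with just IL-2 and IL-33. The kit's anti-CD3/CD28 works against this, leaving ST2+ cells rarer and fewer even with your supplement. Its IL-4 and anti-IFN-γ are dispensable.

Grow total CD4+ cells for five days in uncoated 12-well plates, using 1.2 mL per well at 0.5 million/mL. Use complete RPMI containing 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. For more cells, add IL-25 and TSLP together at 25 ng/mL each. Neither helps singly, and the resulting population is less well characterized.

This approach is established only for Heligmosomoides polygyrus, so pilot it beside IL-2-only and kit-treated wells. Choose by GATA3+ST2+FOXP3− cell numbers and supernatant amphiregulin, which should be essentially absent with IL-2 alone. In the scratch assay, include cell-free medium containing the same cytokines to account for carryover.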